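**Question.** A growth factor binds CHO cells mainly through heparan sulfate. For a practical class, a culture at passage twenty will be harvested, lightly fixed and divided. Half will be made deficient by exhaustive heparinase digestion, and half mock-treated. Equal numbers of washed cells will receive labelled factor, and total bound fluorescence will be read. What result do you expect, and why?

**Model answer.** A bulk reading assumes that the deficient population is still deficient when measured. This can fail when cells that escape a defect multiply at their neighbours' expense. Heat-sensitive yeast, for instance, can regain the protein they were meant to lack, possibly because growth favours compensating mutants.

Likewise, a genetically glycosaminoglycan-deficient CHO stock, even at low passage, can fill with heparan sulfate-positive cells in weeks and bind like its parent. Such stocks need single-cell staining at the time of assay, and subcloning if mixed.

A takeover, however, requires living cells and time to divide. Here the deficiency is imposed after fixation, so no cell can multiply or rebuild its coat. The twenty earlier passages are common to both halves.

The comparison can be run as planned. The digested half should bind much less, and the drop estimates heparan sulfate-dependent binding.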